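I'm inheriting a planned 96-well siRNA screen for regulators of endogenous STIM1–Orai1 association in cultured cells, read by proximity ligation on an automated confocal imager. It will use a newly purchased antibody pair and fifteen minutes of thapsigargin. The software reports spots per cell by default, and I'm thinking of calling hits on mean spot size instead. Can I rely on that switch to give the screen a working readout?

The new antibodies and fifteen-minute stimulus stand out, because a readout that works with one pair and timing needn't work with another. So no, I can't rely on the switch.

Leaving the default alone is risky too. Store depletion can produce larger spots with no detectable increase in their number, and a screen based on counts could then overlook real regulators. Yet other labs see counts respond well, and the reason for the difference is unknown.

I'll prepare control plates first, aiming for three independent ones, each carrying resting, thapsigargin-treated and single-antibody wells. Every well gets equal amplification and an unsaturated exposure. I'll export count, intensity and total spot area divided by count for each cell. As an untested starting point, I'll use one threshold per experiment and disable object splitting and narrow shape or size gates, then vary the threshold a little.

If nothing responds, I'll troubleshoot stimulation, antibodies and saturation. Otherwise I'll report all three and lock in the most reproducible separator of the controls for calling hits.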